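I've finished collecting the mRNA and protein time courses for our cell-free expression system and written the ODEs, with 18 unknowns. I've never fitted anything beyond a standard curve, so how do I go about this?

Use bounded least squares from many starting guesses, fitting all your mRNA and protein curves together. It works like a standard curve, except that each prediction comes from solving your ODEs. I'd use SciPy's solve_ivp and least_squares, or COPASI if you prefer not to code.

1. Convert your signals to concentrations. Subtract blanks and match the model's units. If your reporter is fluorescent, make sure the model includes maturation.
2. Shorten the list of unknowns. Fix whatever you know or can measure separately, such as DNA concentration, maturation rate and mRNA decay rate, because two readouts rarely determine 18 parameters.
3. Simulate before fitting. Adjust literature values by hand until the curves look roughly right, which catches unit errors. Use LSODA with rtol=1e-8 and atol well below your smallest meaningful concentration.
4. Define residuals as model minus data, divided by measurement error, so that protein doesn't swamp mRNA. Estimate the error from replicates, or start with 10% of the signal plus the blank's noise.
5. Fit the logarithms of the parameters, with bounds about 100-fold either side of your guesses. Keep finite-difference steps near 1e-4 in log units so that solver noise doesn't corrupt the gradients.
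6. Rehearse on simulated data with realistic noise. Parameters you can't recover there won't be recoverable from your experiment.
7. Fit the real data from about 100 random starts. Several should reach nearly the same lowest cost. If not, run more and check for parameters stuck at bounds.
8. Plot the fits and residuals. Systematic misses suggest missing biology, often resource depletion in cell-free reactions.
9. Get confidence intervals by profile likelihood, which means stepping one parameter through a range while refitting the rest. Then test the model on a condition you left out.

Expect equally good fits with quite different parameter values. This is normal, and the predictions can still be useful. To narrow them down, a DNA titration and reactions started from purified mRNA help most, since they separate transcription from translation.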